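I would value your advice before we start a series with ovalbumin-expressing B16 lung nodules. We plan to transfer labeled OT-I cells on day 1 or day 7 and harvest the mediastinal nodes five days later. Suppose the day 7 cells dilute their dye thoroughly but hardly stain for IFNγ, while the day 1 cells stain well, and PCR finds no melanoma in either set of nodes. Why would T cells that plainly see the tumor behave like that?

Established B16 nodules can trigger division with little IFNγ, even without nodal invasion or progressive growth. Why remains open. Dying injected cells may artificially boost the early response, or established tumors may release suppressive factors.

Not every lab gets this result, so verify it in yours. Repeat both transfers with noninvasive, ovalbumin-expressing D5.1G4 alongside, scoring division and IFNγ separately. Confirm the negative nodes by three-day culture, since PCR can miss fewer than about ten cells. If the pattern holds, conclude that priming fails without detectable invasion, and treat day 1 only as your positive control.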